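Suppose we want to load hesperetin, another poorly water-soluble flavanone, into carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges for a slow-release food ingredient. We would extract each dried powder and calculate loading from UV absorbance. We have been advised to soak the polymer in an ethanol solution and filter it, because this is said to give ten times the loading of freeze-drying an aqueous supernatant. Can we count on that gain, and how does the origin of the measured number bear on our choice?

You cannot count on it for hesperetin. The roughly tenfold gain is established for naringenin in carbonate or citrate networks, which makes ethanol worth trying here. The comparison you need follows from what the assay counts.

Let M be the carrier mass in the recovered powder, B the drug held by that carrier, and S the loose drug collected with it. Extraction recovers both kinds, so percentage loading is L = 100 × (B + S) / M.

If a filter cake retains a volume V of solution at drug concentration C, drying deposits about C × V of drug. Its loading is then approximately 100 × (B + C × V) / M, which can rise without any stronger binding.

A supernatant, however, contains only the suspended fraction of the polymer, plus dissolved drug. The two procedures thus differ in both solvent and material recovered. Better entry of fully dissolved drug could explain the naringenin result, but so could recovery in large part. To choose a solvent, you must hold recovery constant.

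1. Put a little of your polymer in ethanol and confirm that it stays workable, since some networks turn sticky.

2. Set up equal carrier masses in ethanol and water. Dissolve the hesperetin for the ethanol run. In water, enclose the excess solid drug in a dialysis bag so that it cannot be collected as product.

3. Continue both runs until loading stops rising, so that slow uptake is not mistaken for low capacity.

4. Recover all the polymer from both in the same way, and dry it identically.

5. Extract each powder, assay against hesperetin standards, and calculate L.

6. Look for crystals and an initial burst of release, which suggest that S is substantial.

If water does as well, keep water and collect all the polymer. If ethanol gives higher loading without crystals or a burst, make your ingredient from ethanol.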